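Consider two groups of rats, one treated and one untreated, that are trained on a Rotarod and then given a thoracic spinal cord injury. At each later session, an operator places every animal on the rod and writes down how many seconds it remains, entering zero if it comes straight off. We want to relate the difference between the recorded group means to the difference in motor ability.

Each record arises in two stages: the rat tries or refuses, and, if it tries, ability determines its time. Let A equal 1 for an attempt and 0 otherwise. Let T be the achievable latency, with mean m and variance s². The recorded value is Y = AT.

If refusal has probability p and is independent of T, then E[Y] = (1 − p)m and E[Y²] = (1 − p)(s² + m²). Hence Var(Y) = (1 − p)s² + p(1 − p)m².

With equal refusal in both groups, their difference shrinks by the fraction p, while the second variance term adds noise unrelated to ability. This matters because p can reach a third to a half in trained rats.

Y = 0 cannot distinguish A = 0 from T = 0, and discarding all zeros overestimates m. We must therefore observe A directly. Define it beforehand as forepaw grasp with effort, judged blind, allowing two retries. Average trials with A = 1, zeros included, and leave the others missing.

Independence may fail, so report refusals by group and week and analyze Y as well. The grasp criterion requires intact forelimbs and is unvalidated, so check it with a second video rater.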